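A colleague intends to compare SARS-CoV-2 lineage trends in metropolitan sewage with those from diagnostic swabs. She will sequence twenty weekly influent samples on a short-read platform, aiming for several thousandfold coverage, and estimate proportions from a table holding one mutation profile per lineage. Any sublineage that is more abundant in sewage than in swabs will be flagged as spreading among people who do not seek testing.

The weakness of this plan is that the software can create the very discrepancies she means to interpret. Fitting one root profile per lineage transfers abundance between neighbors and produces minor lineages that are not there. Her high coverage will not prevent this. The leading explanation for the transfer is that circulating genomes differ from their root profile and overlap with a neighbor's.

She should estimate the shares with WEPP, whose short-read wastewater results agree better with clinical proportions. It needs a complete mutation-annotated tree, labeled by lineage and covering all twenty weeks. Otherwise a newly arisen lineage could appear in swabs and be missed in sewage.

WEPP uses read placements on that tree to shortlist individual genomes. It fits their proportions by minimizing depth-weighted absolute errors in allele frequency, merges rare genomes into their nearest candidates, brings in neighbors and fits again. She should sum by lineage only when those rounds end.

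Keep the sampling design, but replace the profile fit before flagging any sublineage as spreading unnoticed.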